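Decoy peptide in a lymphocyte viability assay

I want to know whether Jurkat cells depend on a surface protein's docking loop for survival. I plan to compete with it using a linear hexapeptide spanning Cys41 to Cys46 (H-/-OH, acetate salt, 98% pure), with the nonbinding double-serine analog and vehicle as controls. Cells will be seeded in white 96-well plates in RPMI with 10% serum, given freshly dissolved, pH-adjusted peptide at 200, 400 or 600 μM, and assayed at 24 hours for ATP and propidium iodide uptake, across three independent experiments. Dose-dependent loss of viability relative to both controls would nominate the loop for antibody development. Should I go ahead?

ATP loss and propidium iodide uptake together would give good evidence of cell death, but neither identifies its cause. Luciferase interference is a minor concern because the dye provides an independent readout. Adjusting the pH deals with acidity, and acetate at these levels should be tolerated and is largely matched by the analog.

The cysteines matter more. With two free thiols per molecule, you will be adding 0.4 to 1.2 mM thiol to the medium. Thiols at these concentrations can oxidize and generate hydrogen peroxide, to which Jurkat cells are sensitive, and standard RPMI has no pyruvate to scavenge it. A cysteine with a free amino terminus also binds metals well, and the peptide could exchange with disulfides in the medium or on the cell surface. Serum may offer some protection, but it also supplies copper and iron. Fresh preparation and high purity do not prevent any of this.

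The double-serine analog removes that chemistry along with binding. If the loop were irrelevant to survival, you could therefore still see dose-dependent death in both assays, with healthy analog and vehicle wells. That is exactly the result you plan to treat as a nomination, and an antibody would not reproduce it.

I would go ahead with two additions. Include a nonbinding peptide that keeps both terminal cysteines but scrambles or replaces the four internal residues, at matching doses, and test the decoy with and without catalase. Nominate the loop only if the decoy clearly outperforms this control and its effect persists with catalase. I am confident that the current controls leave a real risk of a false positive, though less sure that thiol toxicity will occur in your particular medium.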